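The dpp-lacZ reporter is supposed to show where a developmental signal is made in the fly eye. I read that normal eyes tolerate it, yet in a partial knockdown it can turn stalled differentiation into none at all. Its extra regulatory DNA may be responsible, though that is untested.

My other reading was on pacing stem-cell-derived heart cells. Driving them at a common rate ought to make comparison fair, but can erase genetic differences in beat length, probably by pre-empting a drift in voltage between beats. What I take from both is that the measuring arrangement is itself a treatment.

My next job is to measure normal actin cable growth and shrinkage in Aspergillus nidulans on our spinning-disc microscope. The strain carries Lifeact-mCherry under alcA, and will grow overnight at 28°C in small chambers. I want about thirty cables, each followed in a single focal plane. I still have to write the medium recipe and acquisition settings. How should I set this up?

I will be calling a rate normal while a foreign protein sits on the filaments, and anything in such close contact can change their behaviour. Lifeact is my fly reporter, apparently well tolerated, and also my pacing, applied to every sample. Those researchers can leave their tool out, whereas I can only turn mine down.

I would have reached for glycerol, which suits GFP-tropomyosin. But with Lifeact-GFP, glycerol gives enough expression to stabilise cables and slow their growth some sixfold. I suspect that my red fusion would read low too.

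For the GFP version, 2% threonine plus 0.01% glucose gives less expression and recovers most of the speed. The evidence is thin and comes from wide-field imaging, so I need my own calibration. I'll keep threonine at 2%, bracket 0.01% glucose in the actual chambers, and fix inoculum, volume and growth time. Filming every 200 ms for a minute, I'll choose the dimmest trackable condition, and see whether its rates approach those of a separate GFP-tropomyosin strain on glycerol.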